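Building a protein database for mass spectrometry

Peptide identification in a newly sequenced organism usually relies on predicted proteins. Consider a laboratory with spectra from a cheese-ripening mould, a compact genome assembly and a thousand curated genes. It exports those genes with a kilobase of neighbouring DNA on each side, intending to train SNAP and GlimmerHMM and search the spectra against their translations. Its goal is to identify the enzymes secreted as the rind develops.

Peptides from omitted exons cannot be matched, so first tune the amount of neighbouring DNA. This sequence trains the intergenic model, and its length can matter as much as gene number. Long flanks may cost SNAP up to roughly ten points of exon accuracy while leaving GlimmerHMM unharmed. Train each program on identical genes with flanks of 250, 500 and 1,000 bases, compare exact exon matches within withheld tuning genes, and build the database from each program's best model. Evidence for any universal length is lacking, so choose afresh for each genome.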